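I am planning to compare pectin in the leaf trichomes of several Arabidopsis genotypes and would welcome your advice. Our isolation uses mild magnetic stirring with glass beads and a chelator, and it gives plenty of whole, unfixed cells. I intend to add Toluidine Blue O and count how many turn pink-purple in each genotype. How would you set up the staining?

Allow about an hour in the dye. The customary few minutes work for vortexed trichomes, but mildly stirred ones are then still mostly pale, which is easily mistaken for a lack of pectin. They are probably just intact and slower to admit the stain.

Stir every genotype alike, then incubate 20 µL of rinsed cells with 20 µL of 0.02% dye for 60 minutes, capped, dark and at room temperature. Express pink-purple cells as a fraction of everything you score. The timing is approximate, so if many remain faint, lengthen it for all genotypes before comparing them.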